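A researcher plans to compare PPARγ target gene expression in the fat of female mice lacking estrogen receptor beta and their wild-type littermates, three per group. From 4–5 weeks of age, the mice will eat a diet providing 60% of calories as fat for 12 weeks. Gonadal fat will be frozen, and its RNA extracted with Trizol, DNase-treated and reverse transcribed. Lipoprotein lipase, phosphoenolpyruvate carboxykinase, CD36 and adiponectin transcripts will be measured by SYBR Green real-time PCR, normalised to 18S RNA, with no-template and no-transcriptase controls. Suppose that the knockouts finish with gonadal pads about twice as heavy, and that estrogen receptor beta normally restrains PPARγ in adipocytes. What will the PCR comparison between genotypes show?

If estrogen receptor beta restrains PPARγ, removing it should increase transcription of PPARγ targets, and all four of these genes qualify. A high-fat diet should supply plenty of activating ligand. My question is whether pads twice as heavy would change the readings for some other reason.

Could extra fat alone produce an increase? The PCR measures transcripts relative to 18S, so simply having more tissue contributes nothing. What matters is the state and mixture of the cells. Enlarged adipocytes in obese fat generally express less adiponectin and phosphoenolpyruvate carboxykinase, and infiltrating immune cells dilute adipocyte RNA. CD36 is more ambiguous because macrophages express it too, and lipoprotein lipase can vary with nutritional state. Ordinary obesity is therefore a poor explanation for a coordinated rise in all four.

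Could those same changes instead conceal the rise? To cancel a twofold induction through dilution alone, the adipocyte share of the RNA would have to halve relative to controls. Both groups eat the same diet, females tend to develop less adipose inflammation than males, and expansion driven by PPARγ tends to preserve adipocyte function. I would allow for some blunting, particularly of adiponectin, but I do not expect doubled pad weight to erase or reverse the pattern.

I expect the knockouts to show higher lipoprotein lipase, phosphoenolpyruvate carboxykinase, CD36 and adiponectin transcripts relative to 18S, although the size of each increase cannot be predicted from pad weight and not every gene need be clearly separated with three mice per group. That pattern would support increased PPARγ activity in the knockout fat. Showing that the restraint acts directly within adipocytes would take a further comparison, such as isolated cells or mice sampled before their fat masses diverge.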